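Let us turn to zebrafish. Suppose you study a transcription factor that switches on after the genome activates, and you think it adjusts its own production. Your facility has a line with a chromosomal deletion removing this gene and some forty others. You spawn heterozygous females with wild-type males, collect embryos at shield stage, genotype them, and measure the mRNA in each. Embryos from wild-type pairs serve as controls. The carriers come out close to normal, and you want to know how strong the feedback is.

Ask yourselves who made the eggs. Your carriers developed in eggs built by a female short of some forty gene copies, and your controls did not. If any of those genes helps to stock the oocyte, your gene may be responding to different cytoplasm. Being zygotic does not protect it. A modest push upward can make partial compensation look complete, and every extra clutch repeats the same bias.

So here is what you do. First, look up the deleted genes, paying attention to those with maternal roles.

Second, and this matters most, spawn carrier males with females of the same genotype as your control mothers. Those one-copy embryos, compared with the controls, give you the estimate you will quote.

Third, spawn carrier females in parallel, so that you can see how much the parent matters. Do both directions for any important mutant as well. Sticking to one direction helps you compare genotypes, but their absolute ratios may still be off.

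Fourth, for each direction, divide the one-copy mean by the two-copy mean. Call that R. The fraction recovered is 2R − 1, so an error of 0.1 in R becomes twenty percentage points of compensation. Bootstrap embryos to get intervals on each R and on their difference.

Fifth, compare. If they agree with useful precision, direction is of little concern. If not, show both and trust the one with matched mothers.

You may suggest using two-copy siblings instead. That works only if the egg affects both classes by the same factor. You may also suggest an allele that makes stable mRNA but no working protein. It should give about 0.5 if feedback is required, which checks your assay but does not clear the mothers.

I should add that the evidence comes from a single fly gene and deficiency, with no factor identified. Your fish might shift up, down or not at all, and the two crosses are how you find out.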